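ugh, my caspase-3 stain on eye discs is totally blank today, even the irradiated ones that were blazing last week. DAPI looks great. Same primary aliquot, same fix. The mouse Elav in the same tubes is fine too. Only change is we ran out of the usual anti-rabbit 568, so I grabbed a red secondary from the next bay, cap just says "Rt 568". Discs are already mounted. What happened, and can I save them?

"Rt" almost certainly means rat, so you probably used an anti-rat secondary, which won't recognize your rabbit caspase-3 primary. Rabbit is usually "Rb". Check the original vial or ask its owner. The discs are very likely salvageable, since the primary should still be bound.

Peel or cut away any nail polish, flood the coverslip edge with PBS and let it float loose without sliding it. Hard-set mountant may need an hour or more of soaking. Move the discs to a dish, or stain them on the slide in a humid box if they're stuck. Wash three times for 10 minutes in PBS with 0.3% Triton, block for 30 minutes, then add anti-rabbit at about 1:500 for two hours at room temperature or overnight at 4°C. Wash three more times and remount.

Borrow an anti-rabbit 555 or 568, or use 647 if that channel is free, which also avoids any faint binding of the anti-rat to your mouse Elav. Try an irradiated slide first, keeping the others dark at 4°C. If it lights up, do the rest.

If it stays blank, repeat the primary overnight and follow with the secondary again. Rescued discs should be fine for scoring positive cells, but stain a fresh batch if you need to compare intensities with last week's.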